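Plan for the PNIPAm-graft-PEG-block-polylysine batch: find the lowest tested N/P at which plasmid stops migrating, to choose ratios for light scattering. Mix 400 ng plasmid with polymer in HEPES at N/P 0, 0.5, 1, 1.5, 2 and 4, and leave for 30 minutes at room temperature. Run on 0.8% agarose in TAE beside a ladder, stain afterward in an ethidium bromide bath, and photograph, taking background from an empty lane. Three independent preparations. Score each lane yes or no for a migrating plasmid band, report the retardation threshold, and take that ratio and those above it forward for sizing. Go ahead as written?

Every sample lane contains 400 ng of the same plasmid, incubated for the same time and run in the same buffer, so the N/P 0 lane shows directly where free DNA goes. Adding polymer does change one thing besides mobility, because polylysine condenses DNA and can exclude ethidium. Bound plasmid may therefore look dimmer than the same mass of free plasmid, and background from an empty lane would not correct for that.

This would matter if intensities were being converted into a percentage bound. Here the score is only whether a migrating band is present. Free plasmid still stains normally, and even a modest fraction of 400 ng is visible, so faint material in the wells does not affect the call. Staining afterward also keeps ethidium from competing with the polymer during complex formation or the run. A trace of migrating DNA could escape detection, but that is tolerable when choosing among such widely spaced ratios.

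The PNIPAm component could change the complexes if it collapsed, but its transition is typically near 32 °C, and PEG grafts tend to raise it. Room-temperature incubation and an ordinary gel run should stay below that, and binding is driven mainly by the lysine charges anyway. TAE differs from the HEPES used for mixing, but all lanes experience that change, and polylysine remains largely protonated in both. Retardation does not establish that the particles are small or uniform, which is what the light scattering will determine. The series brackets nominal charge neutrality and extends to a fourfold excess, while three independent preparations will show whether the threshold repeats.

Go ahead as written, and take the lowest fully retarded ratio and those above it forward for sizing.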